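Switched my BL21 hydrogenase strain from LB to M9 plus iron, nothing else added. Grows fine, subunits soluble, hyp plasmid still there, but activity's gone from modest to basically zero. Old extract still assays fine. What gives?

It's almost certainly nickel, assuming this is a [NiFe] enzyme. LB supplies traces, M9 has essentially none, and BL21 imports it poorly because its fnr gene is defective. You still get soluble subunits, but without working active sites.

1. Try 0, 1, 5, 25, 100 and 300 µM NiCl2 at induction, keeping the iron, alongside an LB control. The best dose varies between systems and labs, and excess can lower activity, so take the lowest that gives full activity. Watch growth, since nickel is more toxic in M9. Add it to the culture, as spiking the extract rarely works.
2. If recovery is only partial, lower the IPTG to about 50 µM, induce at 18 °C and reduce aeration so maturation can keep up.
3. If that fails, return to LB with 0.3 to 0.5 mM nickel, which may well beat your original modest activity, or try an fnr-positive host.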